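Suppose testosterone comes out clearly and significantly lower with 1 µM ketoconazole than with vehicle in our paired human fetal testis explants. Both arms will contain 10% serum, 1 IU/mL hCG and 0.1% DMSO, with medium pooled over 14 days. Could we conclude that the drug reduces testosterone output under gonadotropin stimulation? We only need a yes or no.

A solvent effect is the obvious objection, but your DMSO is matched.

You are also accelerating a pathway while trying to brake it, which can make a working inhibitor look inactive. In these explants hCG can conceal suppression by ketoconazole, probably by compensating for an incomplete enzyme block. That is why it is best kept to a separate arm when the aim is androgen deficiency.

However, concealment misleads by shrinking a difference. It can't manufacture the fall you are supposing, and stimulated output is exactly what you are asking about.

So yes, you could, and the hCG should stay. Reports conflict on whether such a fall appears, so check with your planned paired comparison. If it does, report it as reduced testosterone output in the presence of 1 IU/mL hCG.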